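When you test CRISPR-Cas variants by phage plaquing, it is unsafe to conclude from a lack of protection that a variant cannot interfere or that a missing subunit is essential. In the E. coli type I-E system, a weakened variant can give no protection against plaques yet still reduce transformation by a target plasmid about tenfold. Plaquing misses this activity even though the intact system has a much larger effect against phage than against plasmids.

To detect residual activity, measure transformation efficiency:

1. Prepare an empty vector, a derivative carrying the protospacer with a functional PAM, and an escape version with a single protospacer mutation that abolishes targeting. All must be compatible with any guide plasmid.
2. For processing-nuclease mutants, supply guides independently of processing. A transcript ended by a terminator is one workable way.
3. Induce the cas genes in variant and parent before making the cells competent. For promoters responsive to IPTG and arabinose, 1 mM of each is a starting value.
4. Electroporate 10 ng of each plasmid separately into each strain, select for the incoming plasmid, and calculate colonies per microgram of DNA.
5. Repeat at least three times, comparing target with escape and empty plasmids within each strain. Expect the parent to show a drop of roughly 100-fold.

A drop confined to the target plasmid shows residual interference, because the escape control excludes poor competence and nonspecific insert effects. No drop, alongside a working parent, means that interference is undetectable under these conditions.

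One possible explanation for the gap is that plaques form through repeated infection cycles, which could mask weak interference, whereas a colony grows from one transformed cell. Alternatively, phage replication may outrun scarce guide-loaded Cascade within the first infected cell, so the advantage of transformation could vary with the phage and plasmid. A target-specific drop demonstrates activity under either explanation.

In a different system, check that the parent restricts the target and that the escape plasmid transforms like the empty vector. Should either control fail, examine induction and the DNA preparations.

The gap is established for Δcas6e strain KD599 with induced cas genes and a plasmid-borne g8 guide, comparing M13 with a pT7Blue-based target. Other subunits, spacers, phages, CRISPR types, low-copy targets and native expression levels are untested, so treat a negative plaque result there as unresolved. Plaquing remains valid for detecting strong interference.

By default, run the three-plasmid transformation assay on every plaque-negative variant, alongside its parent, before calling it inactive.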